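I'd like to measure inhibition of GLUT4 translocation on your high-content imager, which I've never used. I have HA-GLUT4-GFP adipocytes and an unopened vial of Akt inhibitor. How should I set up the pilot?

Start with one fixed-cell, black, clear-bottom 96-well plate, and book time with facility staff to set up autofocus and segmentation. Spin down the vial, make a 10 mM DMSO stock if the datasheet allows, and freeze aliquots.

Serum-starve for two hours, pretreat for 30 to 60 minutes, then give 100 nM insulin for 20 to 30 minutes. For MK-2206 or a similarly potent drug, try half-log steps from 0.01 to 10 µM in triplicate, with 0.1% DMSO throughout. Include basal, insulin-only and no-primary wells, plus insulin with 100 nM wortmannin as an inhibition control.

Fix in 4% methanol-free formaldehyde for 10 minutes, block, and stain with anti-HA, a far-red secondary and Hoechst. Keep detergent out of every buffer so that only surface HA is labeled, and pipette gently because adipocytes lift easily.

Image about nine fields per well at 20x, setting exposures below saturation on the insulin-only wells and keeping them fixed. Segment on GFP, calculate background-subtracted HA/GFP per cell, and take each well's median.

Look for a severalfold insulin response before fitting the inhibition curve. If it's weak, check differentiation and starvation first. If insulin works but inhibition is modest, try 1 nM insulin, since maximal stimulation activates more Akt than translocation needs.

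Choose the lowest dose that returns translocation to basal. With MK-2206, phospho-AS160 can persist despite a full block, so dosing to clear that band can overshoot. This may not hold everywhere, so compare both readouts if you blot. Later, confirm that MK-2206-resistant Akt2-W80A restores translocation at your chosen MK-2206 dose.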